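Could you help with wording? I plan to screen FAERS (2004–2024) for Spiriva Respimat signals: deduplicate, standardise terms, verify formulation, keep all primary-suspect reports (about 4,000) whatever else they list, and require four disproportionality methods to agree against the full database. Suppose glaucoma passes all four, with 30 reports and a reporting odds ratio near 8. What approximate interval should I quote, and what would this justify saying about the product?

The 30 reports dominate the uncertainty, so the standard error of the log odds ratio is about √(1/30), or 0.18. The 95% limits are therefore roughly 8 divided and multiplied by 1.43.

Keeping every primary-suspect report admits some patients taking another long-acting antimuscarinic, which could also provoke glaucoma. However, only about four reports would be expected at the background rate, so those drugs would have to explain most of the 30 to erase the signal. That is unlikely, since two are not normally prescribed together and each report names Spiriva as the main suspect. Even losing a third of the cases would leave a ratio above 5. Narrow-angle glaucoma is also already a labelled precaution for tiotropium.

You could write: "Glaucoma was disproportionately reported with Spiriva Respimat (30 reports; reporting odds ratio about 8, approximate 95% CI 5.6–11.5), meeting all four signal criteria. This signal is consistent with its known antimuscarinic effects, but does not establish causation or measure the risk to patients."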